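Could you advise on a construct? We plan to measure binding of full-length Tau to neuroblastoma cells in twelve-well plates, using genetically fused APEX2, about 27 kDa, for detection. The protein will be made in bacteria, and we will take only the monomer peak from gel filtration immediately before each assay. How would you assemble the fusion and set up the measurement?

Aggregation is the usual worry with Tau, but your freshly isolated monomer takes care of that. I would think harder about letting one modified protein speak for the natural one. A large attachment can cover a contact or supply a new one. For instance, inactive Parkin barely gathers on damaged mitochondria, yet does so visibly when fused to a self-pairing tag, probably because each docked molecule brings a companion.

Your attachment is APEX2, and the contact at stake is with the cell surface. In this case the error is known to run towards lost binding, giving a flat curve that suggests the cells have no receptor. APEX2 on Tau's N-terminus can eliminate detectable binding even with the heparin-binding repeats untouched, apparently by covering a membrane-binding region near that end.

Put the enzyme on the C-terminus, and purify the reverse orientation and free APEX2 for comparison. Apply all three at equal molar doses bracketing 200 nM, in serum-free medium for 30 minutes at 4 °C. Wash cold and immunoblot the retained protein alongside the inputs. Subtract the free APEX2 signal at each dose, and use the fusion whose net signal climbs.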